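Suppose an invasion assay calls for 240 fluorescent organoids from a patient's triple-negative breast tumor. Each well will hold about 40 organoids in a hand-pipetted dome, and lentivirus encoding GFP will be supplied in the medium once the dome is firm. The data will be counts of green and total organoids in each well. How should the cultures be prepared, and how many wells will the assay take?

An organoid is counted as green only if vector crosses the gel, enters at least some of its cells, and is expressed. Call the probability of that whole chain p. With n organoids per well, W wells yield an expected W × n × p green organoids. A target of N therefore requires W = N/(n × p).

The gel governs p through the first link. Set Matrigel impedes delivery to these organoids, leaving p near zero and making W impractically large. Waiting longer for expression cannot rescue cells that received no vector. In a 1:1 mixture of Matrigel and 0.5 wt% alginate microgels, p is about 0.9, possibly because of easier diffusion, low vector binding, or simply the smaller amount of Matrigel. It follows that the gel must be chosen before the wells are counted.

To obtain that mixture, start with 0.5 wt% alginate and 0.1 wt% calcium carbonate. Add pure acetic acid dropwise at 1:500 and stir overnight at 1,000 rpm. After a 60-second blend, strain at 100 µm and centrifuge for 20 minutes at 20,000g. Neutralize overnight in medium containing 2 mM NaOH, transfer to medium buffered with HEPES and bicarbonate for a further night, and centrifuge again. Combine equal parts packed slurry and Matrigel at 4 °C, seed, and set for 5–10 minutes at 37 °C. Keep to these proportions, since more alginate alters crypt shape in mouse intestinal organoids. Apply the vector in the medium overnight, titrating the dose.

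Because only some cells need to express GFP for an organoid to count, p does not measure uniformity. Score individual cells if the assay depends on that.

Finally, substitute a planning value of 0.8–0.9 for p. The answer runs from 240/(40 × 0.9), or about 6.7, to 240/(40 × 0.8), or 7.5. Round the larger figure up and seed eight wells in the composite.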